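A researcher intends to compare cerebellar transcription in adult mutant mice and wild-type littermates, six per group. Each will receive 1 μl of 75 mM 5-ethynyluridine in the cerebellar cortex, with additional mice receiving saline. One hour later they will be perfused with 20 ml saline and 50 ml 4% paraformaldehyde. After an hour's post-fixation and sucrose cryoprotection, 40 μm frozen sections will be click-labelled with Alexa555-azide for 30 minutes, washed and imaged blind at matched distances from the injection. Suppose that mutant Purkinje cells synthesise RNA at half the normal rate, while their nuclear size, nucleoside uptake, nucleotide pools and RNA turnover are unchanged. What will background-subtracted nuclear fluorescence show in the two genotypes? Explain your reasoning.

EU enters cells, is converted to its triphosphate and is incorporated into new RNA. With uptake, nucleotide pools and turnover unchanged, the labelled RNA accumulated in an hour scales with the synthesis rate. Equal nuclear size means that mean nuclear fluorescence scales in the same way.

The main question is whether unincorporated EU could remain and add a signal that saline controls would miss. If such label made up a third of the wild-type signal, for example, a true halving would appear as a fall to about 67%. Retention on that scale is unlikely. Free EU and its nucleotides are small and soluble, and uracil lacks the exocyclic amino group through which formaldehyde readily cross-links other bases. Perfusion, sucrose incubation, sectioning and washing give them ample opportunity to escape, while RNA stays trapped in the fixed nucleus. Incorporation into DNA should also be negligible, because adult Purkinje cells do not replicate it.

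Uneven delivery is the other consideration, since local EU concentration affects brightness. Imaging at matched distances controls much of this, and the remaining differences between injections should add scatter among mice without favouring either genotype.

Background-subtracted fluorescence in mutant Purkinje nuclei should therefore be about half that of wild-type littermates. Both genotypes should show nuclear labelling, typically with prominent nucleoli, while saline-injected tissue shows only background. The reduction can be read as reduced RNA synthesis.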